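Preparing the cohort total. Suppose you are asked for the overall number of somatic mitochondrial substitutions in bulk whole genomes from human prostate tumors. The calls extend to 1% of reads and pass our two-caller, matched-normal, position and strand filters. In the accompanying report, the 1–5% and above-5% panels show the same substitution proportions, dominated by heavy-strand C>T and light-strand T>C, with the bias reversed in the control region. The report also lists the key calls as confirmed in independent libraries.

1. Use the call set down to 1%. A 5% threshold is needed when lower calls gain T>G substitutions or lose strand bias, or when their spectrum cannot be compared with that of higher calls. In those cases, including them may overcount mutations. Here the two ranges have the same strand-specific spectrum, which is the condition for using the lower threshold, and the key calls are already confirmed.
2. Count each passing substitution once per tumor. Both callers report every retained variant, so adding their separate lists would count it twice.
3. Add the tumor counts to obtain the cohort total. Keep tumors with no passing calls in the table, since they belong in the denominator of any average.
4. State the 1% heteroplasmy threshold beside the total, because readers need it to compare your number with other counts.
5. File the existing report with the table, so that the basis for the threshold stays with the data, and release the total as usual.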